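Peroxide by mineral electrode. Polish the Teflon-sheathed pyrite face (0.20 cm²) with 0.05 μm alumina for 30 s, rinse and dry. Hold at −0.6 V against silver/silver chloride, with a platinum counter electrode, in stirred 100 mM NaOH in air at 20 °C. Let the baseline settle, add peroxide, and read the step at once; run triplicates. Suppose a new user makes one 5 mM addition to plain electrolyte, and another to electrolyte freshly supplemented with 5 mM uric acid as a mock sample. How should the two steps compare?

The two steps should be essentially the same size, within the scatter of the triplicates, and both should be cathodic.

At −0.6 V the pyrite measures peroxide by reducing it. Uric acid is a familiar interferent at electrodes that oxidise peroxide at positive potentials, but this potential is too negative to oxidise urate, and urate is not reduced here either. Dissolved oxygen contributes a background current in both solutions, which is removed by measuring from the settled baseline.

Could uric acid change the solution enough to matter? At 5 mM it neutralises at most about 10 mM of the 100 mM hydroxide, lowering the pH by roughly 0.05 unit. Urate can also be oxidised by air or peroxide in alkali, but this is slow compared with the seconds needed to read a step in a freshly prepared mixture. The electrode therefore sees practically the full 5 mM peroxide in each case, and the mock sample should give a recovery close to 100%.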